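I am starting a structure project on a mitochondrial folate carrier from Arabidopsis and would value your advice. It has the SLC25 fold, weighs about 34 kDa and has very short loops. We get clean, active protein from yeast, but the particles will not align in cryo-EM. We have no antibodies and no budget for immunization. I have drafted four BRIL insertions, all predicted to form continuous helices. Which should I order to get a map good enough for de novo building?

Keep those as reserves. Predicted helical junctions can still flex, leaving a crisp Fab attached to an unbuildable carrier. Your fold offers a potentially stiffer handle, because a published nanobody binds the loop joining helices 4 and 5 of uncoupling protein 1.

First confirm that your matching loop is comparable in length, poorly conserved among orthologs and safe to mutate. If so, overlay the donor complex on your model and transplant the complete epitope, around 20 residues. Splice where the backbones match, in helical register, with no linkers. Also carry over nearby residues that hold the loop in place or contact the nanobody.

Next, copy TC-Nb4's Fab-contacting framework positions into the nanobody without disturbing its antigen contacts. It can then bind NabFab, a universal anti-nanobody Fab. Combine the chimera, adapted nanobody, NabFab and elbow-stiffening anti-Fab nanobody, and require all four to coelute.

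Test expression and transport against wild type. Transfer across the family is plausible but untested, so let side-chain detail in the carrier's pilot map decide whether to continue. Treat the borrowed loop as artificial.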